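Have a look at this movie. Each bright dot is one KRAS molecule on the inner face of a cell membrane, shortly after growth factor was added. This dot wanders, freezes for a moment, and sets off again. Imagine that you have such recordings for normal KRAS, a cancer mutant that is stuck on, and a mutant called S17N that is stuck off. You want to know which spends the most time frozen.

A dot freezes when its molecule catches hold of something slow. The camera cannot tell whether that is an effector receiving the signal or an activator trying to start it. After EGF, the activator SOS1 is held still about twice as much as the effector BRAF, and S17N is very bad at letting go of SOS1. That is probably why the off mutant can come first, the cancer mutant second and normal KRAS last. Betting on activity would have cost you the winner.

So write down the partners on both sides, and film them under the same stimulus. For each state, free or bound, multiply the fraction of time KRAS spends there by the fraction that state spends trapped. Add those up, and compare the sum with measured trapped time over tracked time. Use starved wild-type as your low control.

Not every lab sees this order, and it may require strong SOS1 recruitment. Check it yourselves by measuring GTP loading, looking for SOS1 in a second color, and seeing whether depleting SOS1 reduces the freezing.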